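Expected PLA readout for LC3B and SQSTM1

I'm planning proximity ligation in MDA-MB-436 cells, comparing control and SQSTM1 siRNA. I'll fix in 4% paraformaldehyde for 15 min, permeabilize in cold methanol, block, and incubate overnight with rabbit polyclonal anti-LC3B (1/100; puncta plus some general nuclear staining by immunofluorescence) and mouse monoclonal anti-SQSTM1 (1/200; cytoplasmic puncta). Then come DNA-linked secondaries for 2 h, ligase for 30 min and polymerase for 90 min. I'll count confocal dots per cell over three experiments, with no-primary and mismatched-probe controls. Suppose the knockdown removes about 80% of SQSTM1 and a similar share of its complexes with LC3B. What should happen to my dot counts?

I start from the fact that a dot needs both probes within roughly 40 nm, so fewer LC3B and SQSTM1 pairs should mean fewer dots.

The nuclear LC3B staining makes me wonder about off-target binding, which the no-primary and mismatched-probe controls would not reveal. But stray rabbit antibody produces nothing unless a mouse antibody sits beside it, and the SQSTM1 monoclonal stains cytoplasmic puncta. Nuclear LC3B can also be real. To hide the knockdown, SQSTM1-independent pairs would have to supply most of the signal, which these patterns don't suggest. Even if they made up 20% of control dots, I would still see a fall of about 64%.

I also wonder about crowding, because several complexes in one punctum can merge into a single dot. That would undercount controls and soften the decline, but erasing it would require severe saturation, with nearly every punctum still scoring after losing most of its SQSTM1.

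I therefore expect clearly fewer dots per cell with SQSTM1 siRNA, mainly through loss of cytoplasmic dots. As a rough estimate, counts should fall to 20 to 40% of control, with the technical negatives near zero. That would support SQSTM1-dependent proximity to LC3B, although the percentage need not match the knockdown exactly.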